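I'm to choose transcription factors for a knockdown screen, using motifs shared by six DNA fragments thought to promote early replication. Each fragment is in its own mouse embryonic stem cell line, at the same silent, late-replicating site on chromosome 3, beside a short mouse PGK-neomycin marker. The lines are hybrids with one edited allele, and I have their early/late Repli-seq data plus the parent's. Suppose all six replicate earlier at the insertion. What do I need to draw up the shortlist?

The motif search only makes sense if the fragments cause the advance, and all six lines share something else, an active marker. Upstream of Ptn in these kinds of cells, a short mouse PGK cassette can advance timing where human PGK does not detectably do so. My locus may behave differently, but agreement among six lines can't rule the marker out.

I don't need to rebuild anything yet. I need two independent clones with just the existing cassette, in the same position and orientation. I'll run them with the parent, calculate log2(early/late) in 50-kb windows, and subtract the parental homolog difference from each clone's edited-minus-unedited difference. If the region is very late and a small shift would alter my list, I'll add multi-fraction Repli-seq.

If the controls don't shift at that resolution, the cassette stays and they become my baseline. If they shift beyond replicate variation, I'll first try excision or a short, terminated human PGK replacement, then retest. I'll search for motifs only in fragments that still advance timing against their proper control.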